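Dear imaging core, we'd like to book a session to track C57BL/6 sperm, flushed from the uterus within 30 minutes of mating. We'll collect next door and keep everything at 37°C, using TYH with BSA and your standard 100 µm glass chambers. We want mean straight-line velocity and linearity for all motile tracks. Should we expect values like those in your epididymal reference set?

Chilling in transit is what most users ask about, and your arrangements rule it out. Our hesitation is that the chambers and the reference values were established with cells from a different source. A surface that releases one population can hold another, and software readily scores a pinned but active cell as motile.

Expect much lower numbers, even if your sperm swim perfectly well. If half remained pinned throughout a recording, mean straight-line velocity would be about half its true value, and linearity would drop too. Deleting those tracks could leave an unrepresentative remainder.

Although the evidence is thin, roughly 75% of freshly ejaculated mouse sperm attach to glass by the head, at least intermittently, with BSA present. The epididymal figure is nearer 7%. Please book a validation session first and bring a fresh uterine flush. We'll prepare chambers with a thin, dried 0.5–1% agarose film on both inner faces, rehydrate them, and run your sample in these and in standard ones. A usable surface should bring attachment down to around a tenth without weakening the beat. We can then measure free tracks and give you each male's attached fraction.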